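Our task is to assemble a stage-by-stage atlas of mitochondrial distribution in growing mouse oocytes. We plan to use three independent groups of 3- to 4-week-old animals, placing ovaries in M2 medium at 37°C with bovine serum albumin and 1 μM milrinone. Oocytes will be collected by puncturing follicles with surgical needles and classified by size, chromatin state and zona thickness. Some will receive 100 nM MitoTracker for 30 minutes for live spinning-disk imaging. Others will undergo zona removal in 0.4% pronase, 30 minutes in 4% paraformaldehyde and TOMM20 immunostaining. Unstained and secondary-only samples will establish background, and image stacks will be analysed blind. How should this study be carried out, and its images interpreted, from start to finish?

Let's start with what makes a pixel bright. MitoTracker accumulation generally depends on membrane potential as well as mitochondrial mass, so a bright patch could mean more mitochondria or more polarised ones. TOMM20 reports outer membrane regardless of potential, provided antibody reaches it. If mitochondria were evenly spread, we would see puncta throughout the cytoplasm, dimming with depth. Poor antibody penetration would give a peripheral rim, but neither effect should give the same discrete internal cluster with both labels.

Could puncturing follicles create such a cluster, which both labels would then report? Brief deformation would have to move many mitochondria over micrometres, reproducibly and according to stage. That is unlikely in intact oocytes cushioned by their zona and kept in warm medium. Injury more plausibly produces irregular clumps in visibly unhealthy cells, which we can discard.

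So we can proceed as planned. We collect promptly, maintain milrinone throughout live handling, remove attached granulosa cells gently, and record diameter, zona thickness and chromatin state, measuring the zona before pronase. We wash the live group after labelling and image at 37°C with low illumination. For the fixed group, we stop pronase as soon as the zona disappears, fix, permeabilise, block, stain and mount without flattening. We then subtract background and compare radial distribution, cluster volume and cluster frequency by stage, at matched depths, within each animal group. Patterns shared by both labels can be read as real stage-dependent mitochondrial organisation, while MitoTracker-only differences suggest variation in potential or loading.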